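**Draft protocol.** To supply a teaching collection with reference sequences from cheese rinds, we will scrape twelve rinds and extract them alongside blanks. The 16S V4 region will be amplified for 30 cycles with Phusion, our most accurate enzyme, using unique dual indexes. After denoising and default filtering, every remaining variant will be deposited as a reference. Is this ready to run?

**Comments.** Reads being assigned to the wrong rind is a common fear, but unique dual indexes largely prevent it.

The weak point is the word "accurate", which refers to one defect but is being used to vouch for the entire output. Defects with different origins can put the same tools in quite different orders.

Phusion seldom inserts a wrong base. However, rind DNA contains related templates, on which incomplete products can prime to form chimeras. Provisionally, expect about 8% of reads to be chimeric, compared with about 1% for AccuPrime. Denoising would remove most of AccuPrime's additional base errors, whereas filters let many chimeras through, and you would archive these as real organisms.

The draft isn't ready, because the enzyme must be selected on observed chimera formation, which fidelity doesn't predict.

1. Amplify a mock community and two rind extracts with Phusion, AccuPrime and KAPA HiFi, at 30 cycles and lower.
2. Flag mock reads lying at least three bases nearer a two-parent chimera than any reference, and express them as a percentage of all reads.
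3. Calculate denoised base errors on the rest, and check how many flagged reads your filter catches.
4. Choose on chimeras, denoised errors and yield, with the fewest cycles that suffice.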